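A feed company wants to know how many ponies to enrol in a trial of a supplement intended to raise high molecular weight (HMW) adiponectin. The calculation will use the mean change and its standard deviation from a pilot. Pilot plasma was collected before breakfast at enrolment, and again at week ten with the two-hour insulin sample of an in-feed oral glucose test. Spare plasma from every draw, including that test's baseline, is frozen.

A sample size based on these values could be far too small. The glucose meal itself raises HMW adiponectin, typically by a fifth to a half, even while total adiponectin appears steady. Thus, observed change = resting change + meal response. Required enrolment scales as (standard deviation / effect)², so if the meal supplied half the gain, you would recruit a quarter of the ponies needed at the same variance. Assay the week-ten pre-meal plasma, subtract each pony's enrolment value, and calculate the sample size from those resting changes.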